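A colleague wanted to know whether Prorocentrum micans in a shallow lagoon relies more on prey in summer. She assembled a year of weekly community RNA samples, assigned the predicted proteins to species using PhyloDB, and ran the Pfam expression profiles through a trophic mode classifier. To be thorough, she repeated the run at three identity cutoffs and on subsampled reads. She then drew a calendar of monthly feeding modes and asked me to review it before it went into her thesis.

Every one of her runs used the same reference database. Transcripts with no close match there never reach the Prorocentrum bin, and the classifier reads their absence as a lack of expression. Her cutoff and subsampling checks all inherit those gaps. They could agree perfectly while another database gives the opposite call for the whole summer. I recommended the following, with the second binning as the priority.

1. Add EukProt as a separate reference. Check how both databases cover the species, supply transcriptomes for missing lagoon taxa, and record shared source transcriptomes, since these make agreement less persuasive.
2. Search the same proteins against each with the same settings. Keeping best hits above 90% identity is reasonable, though unvalidated.
3. Make one Pfam profile per species, sample and database. Retain the model's selected features, enter zeros for missing ones and use the scaler fitted in training. Classify only profiles meeting its completeness rule, for example more than 800 expressed Pfams.
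4. Reduce the weekly calls to a monthly majority within each database.
5. Draw the calendar with two rows, marking conflicts differently from months with too little data. A switch in just one row is unresolved. Comparing the bins' contigs and detected model features may explain it.
6. Total each bin's transcripts per million by KEGG pathway. Follow photosynthesis and carbon fixation through the year against digestion, fatty acid degradation and autophagy. Phototrophs also run these catabolic pathways, so they only hint at feeding.
7. Hold even matching calls up to those totals and the organism's known biology. A bin labelled heterotrophic that still expresses photosynthesis genes could belong to a mixotroph.

Her thesis can claim a predicted summer shift if it appears in both rows and fits the pathways. The comparison cannot tell her which database is better, and only feeding measurements could confirm the shift.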